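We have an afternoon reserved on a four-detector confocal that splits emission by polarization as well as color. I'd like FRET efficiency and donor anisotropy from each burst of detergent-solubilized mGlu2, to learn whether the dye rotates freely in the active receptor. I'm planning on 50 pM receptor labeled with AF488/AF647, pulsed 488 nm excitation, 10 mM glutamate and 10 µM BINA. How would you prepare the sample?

Cut the BINA to 1 µM. Adding it raises the 488 nm-excited background in confocal measurements of solubilized mGlu2. That comes from unquantified, hands-on experience with one microscope, but expect it on yours, because the light originates in the sample. Background photons would obscure your bursts and enter both of your ratios. At 1 µM, bursts stand clear and saturating glutamate still gives full flytrap reorientation. Save 10 µM for Cy3B or AF546 at 535 nm, and load your 50 pM receptor with 10 mM glutamate and 1 µM BINA.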